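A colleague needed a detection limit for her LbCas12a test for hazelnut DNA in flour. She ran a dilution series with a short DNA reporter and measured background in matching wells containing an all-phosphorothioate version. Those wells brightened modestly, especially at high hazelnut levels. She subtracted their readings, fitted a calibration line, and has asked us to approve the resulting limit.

The limit needs recalculating, because she probably subtracted real signal. Activated LbCas12a cuts fully phosphorothioate reporters, and fully 2′-O-methyl ones too. She should refit using the DNA reporter's no-target wells as blanks and replace her control with one carrying locked nucleic acid (LNA) at every position. Partial LNA merely slows or redirects cutting. Since findings differ between labs, she should verify the replacement for longer than her assay. Its fluorescence should match with and without target while plain DNA brightens, and a denaturing gel should show no fragments.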